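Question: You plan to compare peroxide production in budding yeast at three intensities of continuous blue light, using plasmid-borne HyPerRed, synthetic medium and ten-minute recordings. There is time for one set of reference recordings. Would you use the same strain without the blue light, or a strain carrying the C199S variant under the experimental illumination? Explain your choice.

Model answer: The stimulus acts on the reporter as well as on the process being studied, and an untreated reference cannot separate those actions. Yeast pheromone poses this problem too: it can boost fluorescent protein regardless of promoter, so the control must be an unregulated reporter that also receives pheromone.

Here the side effect is bleaching. Illuminated HyPerRed holds steady for roughly two minutes, then dims at a rate that grows with intensity, although peroxide is accumulating. Against unlit cells, light would appear to lower peroxide.

I would choose C199S, which should bleach similarly but cannot sense peroxide. After scaling each cell to its pre-light fluorescence, I would divide sensor values by the C199S mean at every intensity and time. Peroxide is detected as the sensor's smaller loss, giving a quotient above one.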